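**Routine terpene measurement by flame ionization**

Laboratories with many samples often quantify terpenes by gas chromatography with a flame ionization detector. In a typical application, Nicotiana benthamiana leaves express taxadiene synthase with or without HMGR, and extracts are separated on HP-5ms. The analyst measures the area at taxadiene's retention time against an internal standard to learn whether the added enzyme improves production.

Retention time alone cannot settle this question. HMGR, and truncated HMGR above all, increases a host metabolite that elutes just before taxadiene and can be counted as product. Always run leaves expressing HMGR without the synthase, where any peak in that position cannot be taxadiene. Also examine representative extracts by full-scan GC-MS. Both compounds give m/z 272, 257, 122 and 107, but 218, 203, 175 and 147 distinguish the host metabolite. Return to flame ionization only once the two are resolved, because a merged peak can grow severalfold while taxadiene stays constant.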